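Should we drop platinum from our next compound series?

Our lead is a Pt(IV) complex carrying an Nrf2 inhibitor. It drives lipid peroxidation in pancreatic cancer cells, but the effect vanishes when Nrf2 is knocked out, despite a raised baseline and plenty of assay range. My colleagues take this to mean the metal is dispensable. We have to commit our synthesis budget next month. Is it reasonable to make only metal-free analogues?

Keep platinum for now. The knockout may reduce your lead poorly and release neither payload, whatever its baseline or assay range.

Compare the lead with matched cisplatin, ligand, and their combination in both lines. Above all, follow uptake by total platinum and release by LC-MS over time. Only if both are comparable does the missing response support Nrf2 dependence. Even then, the ligand might merely sensitize cells to platinum.

A glutathione assay is no shortcut, because protein cysteines can activate Pt(IV). The literature is divided, so verify release before spending.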